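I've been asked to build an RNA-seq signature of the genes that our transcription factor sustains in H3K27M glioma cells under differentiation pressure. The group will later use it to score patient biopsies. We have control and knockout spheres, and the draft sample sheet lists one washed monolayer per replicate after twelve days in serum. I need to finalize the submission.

That sheet could give me a nearly empty signature. Adherent controls can silence the factor, leaving me comparing two populations that both lack it. The informative spheres may only reappear after the die-off, and washing would remove them. I'll keep the flasks in serum, retain floating cells, and count spheres at weeks four to five to see whether the genotypes separate. Provided controls regrow, I'll extract spheres and adherent cells as distinct samples at week ten, checking the factor's protein in each. Baseline and day-three RNA will cover early effects.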